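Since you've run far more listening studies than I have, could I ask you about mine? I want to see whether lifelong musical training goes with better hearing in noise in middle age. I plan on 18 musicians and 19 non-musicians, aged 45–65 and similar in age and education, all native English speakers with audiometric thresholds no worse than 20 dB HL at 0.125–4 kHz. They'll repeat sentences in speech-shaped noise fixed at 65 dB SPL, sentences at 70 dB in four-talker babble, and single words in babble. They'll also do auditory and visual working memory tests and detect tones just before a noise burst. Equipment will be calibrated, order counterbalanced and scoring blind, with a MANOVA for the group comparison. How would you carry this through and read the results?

At 65–70 dB, masking mainly sets what normally hearing listeners can pick out. Could sensitivity still separate your groups? That would take a sizeable, systematic gap, and your screen leaves little room for one across the main speech frequencies, so I'd report the audiograms and proceed.

Give practice trials, score each test, and run the MANOVA, followed by corrected comparisons with confidence intervals. Lower speech thresholds or more words correct in musicians would mean better hearing in noise. Better backward masking and auditory memory, with similar visual memory, would suggest a specifically auditory advantage. That would establish an association with training, though groups this small could miss modest differences.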